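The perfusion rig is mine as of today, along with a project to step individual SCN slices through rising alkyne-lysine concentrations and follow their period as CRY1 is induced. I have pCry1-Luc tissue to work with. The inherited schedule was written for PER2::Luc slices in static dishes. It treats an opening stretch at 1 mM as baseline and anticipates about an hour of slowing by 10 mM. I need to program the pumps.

Each trace comes from a clock built with whatever proteins that mouse carries. The schedule's slices had luciferase attached to PER2, which binds CRY1. Mine have ordinary PER2 and should be more responsive, though that explanation is unproven. Adding a provisional 0.7–1 h makes 1 mM an effective treatment and nearly doubles the slowing at 10 mM. Using 1 mM as baseline would therefore subtract real lengthening from every later step. I'll start with vehicle, analyse 1 mM as a dose, and check these loosely supported numbers in both lines with one virus batch.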